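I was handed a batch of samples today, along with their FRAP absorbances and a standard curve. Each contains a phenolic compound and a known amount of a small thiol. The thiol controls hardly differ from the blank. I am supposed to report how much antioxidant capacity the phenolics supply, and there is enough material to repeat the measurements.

Those quiet controls cannot reassure me. Two thiols per phenol can roughly double the FRAP reading, or nearly quintuple it for certain pairs. Counting recycled electrons would probably undercorrect this bias. I will rerun the samples, first masking each mole of thiol with 2.5 moles of mercury(II) acetate, which is highly toxic and goes into hazardous waste. Since support comes from few compounds, I will check that a masked standard mixture matches its phenol within about 10%. If anyone wants the thiol counted too, I will use CUPRAC for an additive total.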